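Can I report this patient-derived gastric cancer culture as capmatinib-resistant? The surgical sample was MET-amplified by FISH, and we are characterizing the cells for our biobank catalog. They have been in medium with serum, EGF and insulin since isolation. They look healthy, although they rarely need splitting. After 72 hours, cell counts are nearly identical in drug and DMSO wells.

Best answer: That label could mistake stalled cells for resistant ones. Despite amplification, they may need MET's ligand, HGF, which your supplements may not replace. Repeat drug versus DMSO with and without HGF, starting at 250 ng/mL. Compare log2(final count/starting count) within each medium, and judge resistance only where controls grew. Ideally, rederive with HGF from day one, alongside an unsupplemented flask. Do check both ways: the supporting mouse evidence is slight, reports conflict, and familiar amplified gastric lines need no ligand. In such cells, HGF can weaken inhibition.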